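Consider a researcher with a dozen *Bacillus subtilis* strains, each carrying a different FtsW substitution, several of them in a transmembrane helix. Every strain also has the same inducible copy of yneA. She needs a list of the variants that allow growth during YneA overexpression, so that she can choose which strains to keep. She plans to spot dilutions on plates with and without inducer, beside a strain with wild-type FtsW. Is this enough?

Ask what she will claim from the result. These proteins do cause trouble when someone uses full-length two-hybrid colour to explain resistance. V204F and P206L leave that weak colour looking unchanged, even though they weaken association with YneA's transmembrane segment and remove visible recruitment of the overexpressed inhibitor. Anyone proposing a hyperactive or tolerant FtsW on that evidence needs to image YneA and retest binding with the segment.

Our researcher, though, wants a list of strains that grow, and growth is exactly what her plates measure. A variant belongs on that list whether it fails to recruit YneA or keeps working with YneA present. Neither microscopy nor another binding assay would change its entry.

She should adjust the cultures to the same density, make tenfold serial dilutions, and spot equal volumes with and without inducer. The wild-type strain on each plate shows that induction inhibits growth, and the uninduced plates reveal any strain that grows poorly anyway. She should go ahead as planned and keep the variants that reproducibly outgrow wild type on inducer.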